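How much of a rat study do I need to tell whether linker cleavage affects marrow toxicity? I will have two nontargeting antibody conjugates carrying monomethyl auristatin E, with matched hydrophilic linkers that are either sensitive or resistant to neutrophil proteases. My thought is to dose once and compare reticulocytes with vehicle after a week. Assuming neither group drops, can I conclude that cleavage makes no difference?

No, because you can get that result even when the linkers differ greatly. Both can leave reticulocytes near control at one week, while a month of weekly dosing produces marked depletion with the sensitive linker and minimal depletion with the resistant one. This is known for a stereoisomer pair on a nontargeting antibody in female Sprague-Dawley rats, so that is a sensible setup to use.

First verify different cleavage, similar plasma binding and about four drugs per antibody. Then give vehicle or 10 mg/kg of conjugate intravenously once a week for four doses, starting on day 1. Three animals per arm can expose a large effect, though five or six leave more margin. Check that antibody exposure matches, and measure released payload. Count reticulocytes and neutrophils before the day 8 dose and on days 23 and 29, finishing with myeloid and erythroid grading of sternum and femur.

One dose suffices when counts four and seven days afterward clearly separate conjugates with matched binding and exposure. You are expecting a tie, so plan on all four.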